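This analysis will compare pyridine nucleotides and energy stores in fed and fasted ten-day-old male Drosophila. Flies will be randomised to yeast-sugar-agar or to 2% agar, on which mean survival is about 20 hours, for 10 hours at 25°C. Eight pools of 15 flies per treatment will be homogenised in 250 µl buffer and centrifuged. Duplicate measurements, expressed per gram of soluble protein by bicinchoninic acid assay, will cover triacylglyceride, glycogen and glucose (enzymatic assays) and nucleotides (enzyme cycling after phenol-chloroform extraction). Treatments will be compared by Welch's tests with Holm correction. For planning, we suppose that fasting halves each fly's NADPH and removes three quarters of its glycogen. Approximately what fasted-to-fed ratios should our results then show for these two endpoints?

A fly moved to 2% agar still has water but no food. Over the next hours it empties its gut, walks more in search of food, and draws down glycogen and fat. At ten hours it is halfway to the mean survival time, so it should be substantially depleted, but most flies should still be alive and in the intended fasted state.

The main question is whether it also loses soluble protein, because each measured ratio equals the per-fly metabolite ratio divided by the per-fly protein ratio. Protein synthesis slows, some protein is degraded, and a little dietary yeast leaves the gut. However, carbohydrate and lipid supply most of the fuel at this stage, and males have no eggs to resorb. A rough allowance is a protein loss of zero to 10%. A 10% loss would turn 0.50 into 0.56 and 0.25 into 0.28, and even 20% would give only 0.63 and 0.31. Hiding the NADPH fall would require losing half the soluble protein, which is implausible here. With 15 flies in a fixed volume, the protein readings will show any shift directly.

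The other vulnerable period is collection. A fly left waiting under anaesthesia changes its redox state, and after homogenisation NADPH can be oxidised or consumed until extraction removes the enzymes. A similar fractional loss in both groups cancels in the ratio, and a large unequal loss is unlikely if live flies are snap-frozen and extracted promptly in the cold.

The results should therefore show fasted-to-fed ratios of about 0.5 for NADPH and about 0.25 for glycogen. Modest protein loss may nudge these towards 0.55 and 0.28, but would not change the interpretation or require a different normalisation.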